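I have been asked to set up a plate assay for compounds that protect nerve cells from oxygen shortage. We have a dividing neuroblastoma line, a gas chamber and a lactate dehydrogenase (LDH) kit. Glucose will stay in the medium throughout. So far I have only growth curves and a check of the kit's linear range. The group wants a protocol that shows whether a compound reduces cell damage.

I should keep the full 10% fetal calf serum in the exposure medium and avoid starving the cells beforehand. Dropping serum would lower the LDH background, but it could also remove most of the injury. Serum drives protein synthesis, a major ATP expense, and resting cells apparently spend little enough to get by on glycolysis. My compounds would have nothing to prevent.

That effect is known from one line, with the mechanism inferred from inhibitors. Results elsewhere are mixed, and cutting serum increases hypoxic death in some non-neuronal tumour lines, so my plan starts with a check.

1. I will pilot hypoxia and normoxia, each with and without serum, at 24, 48 and 72 hours. I want clear but incomplete injury above the matched normoxic control. High glucose or crowded wells might delay it.
2. Unless the pilot argues otherwise, I will prepare fresh complete medium with 10% serum and our usual supplements, then equilibrate it under 95% N₂/5% CO₂ for about 15 hours.
3. Immediately before hypoxia, I will replace the old medium with this, plus compound or vehicle, using 500 µL per well in 24-well plates.
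4. I will include 5 µg/mL cycloheximide, since blocking translation should protect.
5. I will handle serum LDH with cell-free blanks of the same medium. Percent release is 100 × (sample − blank)/(maximum − blank). Every condition needs its own Triton-lysed maximum wells because growth will differ.
6. I will measure ATP per unit protein at about 12 hours. Caspase-3 would be a poor check because it can stay inactive during this injury.

If damage is slight, I will look at serum and growth state as well as chamber leaks. If a compound works, I will measure protein synthesis, since it may simply be lowering energy demand.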